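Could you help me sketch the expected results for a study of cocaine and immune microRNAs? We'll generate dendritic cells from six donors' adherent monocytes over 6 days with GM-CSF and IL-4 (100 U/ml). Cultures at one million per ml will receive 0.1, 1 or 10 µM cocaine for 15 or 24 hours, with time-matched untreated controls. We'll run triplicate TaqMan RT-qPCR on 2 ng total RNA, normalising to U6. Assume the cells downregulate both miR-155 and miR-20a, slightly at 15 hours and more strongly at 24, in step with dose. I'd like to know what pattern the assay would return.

The assay should return a dose-dependent fall in both miR-155 and miR-20a relative to time-matched controls, shallow at 15 hours and steeper at 24. With each control set to 1, expression will be closest to 1 at 0.1 µM, lower at 1 µM and lowest at 10 µM, with the deepest drop at 10 µM for 24 hours.

In the raw data, less microRNA means a later threshold cycle. With U6 steady, ΔCt rises with dose, ΔΔCt is positive, and relative expression, calculated as 2^(−ΔΔCt), falls below 1. As a rough guide, a 20% reduction delays the signal by a third of a cycle, a halving by one cycle and a 75% reduction by two. Your assumption fixes the ordering, but not the actual sizes.

You might wonder whether 2 ng of RNA is enough to follow a decrease, especially as miR-155 is modestly expressed in immature dendritic cells. It would matter if signals approached the detection limit, at roughly 35 cycles or later. However, 2 ng is within the normal input range for TaqMan microRNA assays and represents roughly a few hundred cells, so both targets should remain measurable after a severalfold fall.

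Average the technical triplicates and compare ΔCt values within each of the six donors. The smallest changes at 15 hours may overlap with the controls, while the 24-hour dose response should be the clearest.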